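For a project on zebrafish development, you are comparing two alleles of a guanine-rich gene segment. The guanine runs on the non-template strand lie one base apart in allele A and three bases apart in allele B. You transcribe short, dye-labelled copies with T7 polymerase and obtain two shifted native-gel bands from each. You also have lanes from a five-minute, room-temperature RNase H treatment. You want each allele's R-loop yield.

Start by measuring both shifted bands in each allele's undigested lane.

**Question 1. How do those measurements give the yield, and why not use the loss on digestion?**

Divide their sum by all DNA signal in the lane and multiply by 100. R-loops with a stable G-quadruplex on the displaced strand may be only partly digested. Allele A has shorter loops, so counting losses would probably shortchange it more.

**Question 2. What shows that the bands are R-loops?**

Exchanging GTP for ITP plus GMP should prevent both, whereas 7-deaza-GTP plus GMP should prevent the slower one alone. Neither should line up with untranscribed DNA folded into a quadruplex by slow cooling in KCl and PEG-200. This evidence is indirect, so test for labelled RNA if it is inconsistent.

**Question 3. Could a standard correction rescue the subtraction?**

No. Survival depends on sequence, enzyme, time and temperature, and laboratories have obtained mixed results. Find out how your alleles behave by digesting for increasing times at 25 °C and 37 °C, with the folded marker alongside.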